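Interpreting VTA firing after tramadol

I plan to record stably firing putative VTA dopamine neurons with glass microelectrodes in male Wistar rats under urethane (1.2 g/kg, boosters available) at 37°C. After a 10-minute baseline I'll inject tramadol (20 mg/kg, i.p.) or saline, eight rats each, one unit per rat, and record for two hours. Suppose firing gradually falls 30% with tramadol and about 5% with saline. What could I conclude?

You could conclude that systemic tramadol at 20 mg/kg lowers the spontaneous firing of putative VTA dopamine neurons in urethane-anaesthetised male rats, by about 25 percentage points more than saline, provided the difference is clear against the variation between animals.

A gradual decline over two hours might make you wonder about changing anaesthetic depth, electrode movement or a deteriorating cell. However, the saline rats undergo the same anaesthesia, injection and recording time, so their 5% fall already estimates those influences together. For drift to explain the result, it would have to be about six times larger in the tramadol group, and there is no reason for electrode trouble to favour one set of eight rats so strongly. Urethane also gives steady anaesthesia for several hours, and a gradual onset fits intraperitoneal absorption and the formation of tramadol's active metabolite. Drift is therefore not a credible explanation for the difference.

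Express each neuron's firing as a percentage of its own baseline, and compare the time courses with a repeated-measures or mixed model, testing the treatment-by-time interaction. With one unit per rat, you have eight independent observations per group. Report the difference from saline with its confidence interval.

The finding describes the net effect of the drug given systemically. Establishing whether it acts within the VTA, or through opioid receptors or monoamine reuptake, would be a follow-up using local application or antagonists.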